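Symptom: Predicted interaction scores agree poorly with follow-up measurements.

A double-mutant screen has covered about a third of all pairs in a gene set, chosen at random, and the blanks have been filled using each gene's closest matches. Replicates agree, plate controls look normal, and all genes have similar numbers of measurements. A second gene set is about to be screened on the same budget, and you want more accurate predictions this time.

Likely cause: The closest matches rest on too few jointly measured partners. At one-third coverage, any two genes share only about a ninth of the set, however evenly the crosses are distributed.

Action: Reorganize the next screen around fixed reference genes.

1. Deduct expected failures and a validation allowance from the budget.
2. For N genes, find the greatest m whose cost, m(N − m) + m(m − 1)/2, fits what remains. Here m will approach 18% of the set, compared with the current 11% overlap.
3. Pick those m genes randomly and measure every pair involving any of them.
4. Use the allowance on random pairs involving no reference gene. Hide these scores while computing similarities and features, then see how well the predictions correlate with them.

Limits: This fix applies when at least half the pairs go unmeasured. Keep random sampling if coverage reaches about 60%. Sparse maps remain harder to predict, and the fix has a mixed record, so try both layouts first by repeatedly subsampling a comparable, nearly complete map if you have one.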